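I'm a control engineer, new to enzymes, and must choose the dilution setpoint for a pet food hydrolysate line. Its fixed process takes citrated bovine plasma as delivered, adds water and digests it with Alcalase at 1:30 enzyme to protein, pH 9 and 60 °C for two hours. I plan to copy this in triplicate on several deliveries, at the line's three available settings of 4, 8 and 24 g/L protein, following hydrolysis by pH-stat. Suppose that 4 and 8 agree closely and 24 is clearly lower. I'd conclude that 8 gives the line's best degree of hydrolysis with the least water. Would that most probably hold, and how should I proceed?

What would an enzymologist expect? At a fixed enzyme to protein ratio, hydrolysis often levels off in dilute mixtures and falls in stronger ones. Inhibitory peptides build up to higher concentrations there. Your pattern would be unsurprising.

Could 24 g/L really be just as good, with the pH-stat misleading you? My best candidate is carbon dioxide. At pH 9 it dissolves from the air and consumes base. A similar background in every vessel would inflate the result most where protein is scarce. But does that fit? The error at 4 would be twice that at 8 and six times that at 24. So the gap between 4 and 8 should exceed the gap between 8 and 24. You are supposing that 4 and 8 agree, which argues against it.

What about the plasma itself? It carries protease inhibitors. Its citrate also binds calcium, which helps stabilise Alcalase when hot. Either could contribute to a lower result at 24. Does that undermine your choice? I don't think so. The line uses the same citrated plasma, enzyme dose and conditions, so it would suffer the same loss. You need the ranking, whatever its cause. Testing several deliveries covers variation in the feed.

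Could buffering hide some hydrolysis? It should hide very little, because the pH is held constant. At pH 9 and 60 °C, nearly every cleaved bond releases a proton at all three settings. Could a better optimum lie between 8 and 24? Perhaps, but your line cannot select it.

So I think your conclusion would most probably hold. Go ahead as planned, bringing each mixture to temperature and pH before adding enzyme, as usual. If the pattern repeats across deliveries, choose 8 g/L. It should match the hydrolysis at 4 in half the process volume.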